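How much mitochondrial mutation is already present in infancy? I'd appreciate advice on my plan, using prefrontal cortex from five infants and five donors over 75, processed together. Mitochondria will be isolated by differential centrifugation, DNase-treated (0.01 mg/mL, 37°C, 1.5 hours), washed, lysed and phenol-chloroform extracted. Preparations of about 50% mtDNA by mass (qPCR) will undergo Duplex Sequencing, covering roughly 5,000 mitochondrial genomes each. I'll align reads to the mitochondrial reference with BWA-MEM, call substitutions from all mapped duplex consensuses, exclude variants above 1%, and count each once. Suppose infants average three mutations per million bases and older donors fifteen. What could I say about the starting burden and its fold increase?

At face value, infants start at three mutations per million bases and the burden rises fivefold. With about 83 million mitochondrial bases per sample, that means roughly 250 calls per infant.

However, half your DNA is nuclear and includes mitochondrial pseudogenes (NUMTs). Given only a mitochondrial reference, BWA-MEM will place many of their reads there. Their differences are present on both strands, so duplex correction retains them.

Are there enough to matter? An equal mass of nuclear DNA supplies 83 million bases, or about 0.03 haploid genomes. Assuming roughly 100–200 kb of alignable NUMTs per genome at 5–10% divergence, you would collect around 150–600 false calls, or about two to seven per million bases. That rough estimate rivals your entire infant signal. Each would usually appear in just one molecule, so neither the 1% cutoff nor counting once removes it.

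Processing the groups together gives them a similar added background, which compresses the ratio. If it were two per million, the true values would be one and thirteen, a thirteenfold rise.

Realign to the combined nuclear and mitochondrial genome, remove ambiguous or NUMT-matching reads, and inspect consensuses carrying several variants. Until then, the increase of about twelve per million is credible if purity is similar, but the infant burden is only an upper bound, and fivefold probably understates the rise.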